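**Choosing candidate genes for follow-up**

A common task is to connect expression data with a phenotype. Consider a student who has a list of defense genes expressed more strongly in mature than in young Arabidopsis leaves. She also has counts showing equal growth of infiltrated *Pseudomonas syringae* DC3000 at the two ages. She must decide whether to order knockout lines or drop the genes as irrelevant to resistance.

The decision depends on whether the leaves really are equally resistant, which these counts cannot establish. Wild-type DC3000 can override the advantage of mature leaves, probably through coronatine's suppression of salicylic acid defenses. Dropping the list now could discard the genes responsible for that advantage.

She should first repeat the infiltration with both an available coronatine-deficient strain and its parent, using dividing and fully grown adult leaves of the same plants. After verifying equal initial loads, she calculates for each strain at 48 hours:

D = mean log₁₀ CFU/cm² (young) − mean log₁₀ CFU/cm² (mature).

A positive D for the mutant and a value near zero for the parent, supported by confidence intervals and an age × strain interaction, gives her a phenotype to explain. The knockouts are then worth ordering. They should be screened with the deficient strain, looking for lines in which mature leaves lose their advantage.

Because evidence across laboratories is inconsistent, she should confirm the pattern in three independent experiments under her own conditions before committing to the screen.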